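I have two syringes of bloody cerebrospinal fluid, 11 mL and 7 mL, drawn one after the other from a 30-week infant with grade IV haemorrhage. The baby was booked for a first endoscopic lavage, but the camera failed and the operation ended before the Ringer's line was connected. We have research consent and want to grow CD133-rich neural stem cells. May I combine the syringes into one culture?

The Ringer's line was never connected, so both syringes hold undiluted ventricular fluid. Collection order matters when later samples contain irrigation washings, which grow into cultures much poorer in CD133-positive cells and should be kept apart. Your second syringe is simply a continuation of the initial draw.

Go ahead and combine them. Centrifuge promptly for 10 minutes at 370 × g, put the pellet on Matrigel in your neural stem cell medium, and replace the medium after one to two days. Measure CD133 at the third passage as you normally would.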